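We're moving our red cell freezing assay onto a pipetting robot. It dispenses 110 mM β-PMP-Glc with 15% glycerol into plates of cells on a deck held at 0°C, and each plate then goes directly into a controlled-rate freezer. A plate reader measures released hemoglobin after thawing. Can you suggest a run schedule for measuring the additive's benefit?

Each well's signal comes from cells that burst, and how many burst depends on their exposure before freezing. Your chilled deck could put the additive 10–20 integrity points below glycerol alone. Program a 10-minute room-temperature hold, dispensing batches small enough that every well gets nearly equal exposure. Don't compensate for cold handling by halving the dose, which can itself reverse the benefit. Because the timing evidence is limited, verify it in your plates at 0, 5, 10 and 30 minutes, warm and chilled, with corresponding glycerol wells. Adopt the schedule with the best post-thaw gain.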